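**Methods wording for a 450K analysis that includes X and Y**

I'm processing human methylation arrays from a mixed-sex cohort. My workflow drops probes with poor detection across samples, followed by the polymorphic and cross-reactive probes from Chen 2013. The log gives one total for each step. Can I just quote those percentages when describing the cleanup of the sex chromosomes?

**Accepted answer**

What catches my eye is the source of your polymorphic list. That Chen file contains no sex-chromosome probes, so its percentage for X is zero. This is easy to miss because the same paper's cross-reactive file does include X and Y.

Merge each with the manifest and count distinct IDs by chromosome. Then obtain an up-to-date variant list with X entries, preferably based on the terminal five bases plus the extension position. Using a minor allele frequency cutoff of 1%, you should see something like 150–180 X probes. A handful on Y, or even none, may be correct. Lists define polymorphism differently, so these counts don't establish how many probes are truly affected.

Also redo Y detection using only samples with a Y. The others measure background and can make most Y probes appear to fail.

In your methods, give the version, cutoff and per-chromosome removals for each list. If you keep the present workflow, write, "X probes were not filtered for polymorphisms."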